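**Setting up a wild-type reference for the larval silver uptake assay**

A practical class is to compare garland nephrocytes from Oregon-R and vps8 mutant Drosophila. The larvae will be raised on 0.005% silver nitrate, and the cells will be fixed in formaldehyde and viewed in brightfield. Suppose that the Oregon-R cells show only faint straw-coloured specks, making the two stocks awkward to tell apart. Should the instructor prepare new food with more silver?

**Likely explanation:** Yellowish inclusions can occur in normal fixed garland cells at this silver concentration. They do not by themselves show that feeding failed. Short UV illumination appears to convert them to brown, so work with the existing slides before altering the food.

**Remedy:** Bring the cells into focus in brightfield. Select the DAPI filter set and open the shutter of a 100 W mercury lamp for 10 seconds. Then take the brightfield photograph. Repeat this for every sample with identical optics and camera settings. Do not skip empty-looking mutant cells or give faint ones extra time, since unequal doses would undermine the comparison.

**Expected appearance:** Wild-type cells contain distinct brown granules after exposure. The vps8 cells contain almost none.

**Verification:** Include normal larvae reared without silver. On spare normal cells from each diet, take pictures before illumination and at 10 and 20 cumulative seconds. Interpret the colour as silver only when the silver-free cells remain free of brown granules.

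**Class protocol:** Once that check passes, keep the food recipe and have every student use the same 10-second exposure.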